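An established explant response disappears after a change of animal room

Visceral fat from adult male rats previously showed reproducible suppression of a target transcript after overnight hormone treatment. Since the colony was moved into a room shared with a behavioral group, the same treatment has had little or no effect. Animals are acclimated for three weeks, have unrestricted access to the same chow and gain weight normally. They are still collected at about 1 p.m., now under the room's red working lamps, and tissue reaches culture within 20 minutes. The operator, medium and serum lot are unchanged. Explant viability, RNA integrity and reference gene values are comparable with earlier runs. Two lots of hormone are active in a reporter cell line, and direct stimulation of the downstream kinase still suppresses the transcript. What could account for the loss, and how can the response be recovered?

Red lamps at 1 p.m. suggest the room runs a reversed light cycle, so you are probably collecting during the rats' active phase instead of their rest phase. Feeding, insulin, corticosterone and the fat's own clock all differ then, and their effects can persist in culture. Since kinase stimulation works, the change probably lies at the receptor or between it and the kinase.

Even in fed rats, angiotensin II's suppression of lipoprotein lipase in perirenal fat can disappear at mid-dark or lights-on, probably because its relay, phospholipase C β4, is low then. Your hormone's window may differ.

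Check the light schedule, then collect at the original number of hours after lights-on. Keep chow available until euthanasia, since fasting can also abolish a response. Your old 1 p.m. may now be 1 a.m., so a conventional room or light-controlled cabinet is easier. Allow two to three weeks to adjust.

To confirm, compare about four rats per phase, each with vehicle, hormone and kinase stimulation. Measure receptor expression and vehicle transcript levels too, plus phospholipase C β4 protein at dissection if your pathway uses it. Snap-frozen fat should show much higher Dbp late in the light phase than late in the dark.

If timing doesn't explain it, consider these:

- Behavioral work may be stressing the rats. Compare corticosterone with quietly housed controls at the same phase, and collect before testing starts.
- Light leaking in during darkness may be disrupting their rhythms. A light logger left for a few days will reveal it.

If you can't rehouse them, pilot collection just before lights-off, which may fall in your morning. You could also try resting explants for 24 hours before treatment, checking that the kinase control still works, though rest may not erase the timing effect.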